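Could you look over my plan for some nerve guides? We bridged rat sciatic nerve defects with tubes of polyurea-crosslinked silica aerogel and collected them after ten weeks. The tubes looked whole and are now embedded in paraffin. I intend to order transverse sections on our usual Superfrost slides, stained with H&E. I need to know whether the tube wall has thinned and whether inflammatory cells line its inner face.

A quick reading of those slides could tell you that the wall had dissolved with hardly any reaction, even with an intact tube still in the block. This aerogel gets through embedding and microtomy, then tends to float off Superfrost in the early staining steps. It leaves an empty ring and may carry away the lining cells you want to see. Silane and poly-L-lysine have the same problem.

Write "egg albumin-coated glass slides" on your order, since that surface can keep the wall in place through H&E and coverslipping. Ask for 5 µm sections with extras, as the hard tube may cut unevenly.

Support for albumin is slim, so have the facility run one nerve section and a slice of unused tube first. Look for the ring while the wax is still on and again under the coverslip. If it is already missing in wax, work on cutting and pickup. If it disappears afterward, adhesion has failed.

Measure thickness and count lining cells only where the wall remains, and tell your reader how the sections were mounted. Recut any empty rings, or report them as not assessable.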